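A step that decides what to keep also decides what can be found.

The program FALCON-Phase sorts a genome assembly into its two parental copies, retaining only the span of each alternative sequence that aligns to the main assembly. Unmatched ends are silently dropped, and genes within them seem to be missing from one copy.

Likewise, a sterilising filter used to gather marine microbes lets many of the smallest through, so a survey of the filter understates their abundance. In both cases, something present looks absent or rare because it fails the criterion for collection.

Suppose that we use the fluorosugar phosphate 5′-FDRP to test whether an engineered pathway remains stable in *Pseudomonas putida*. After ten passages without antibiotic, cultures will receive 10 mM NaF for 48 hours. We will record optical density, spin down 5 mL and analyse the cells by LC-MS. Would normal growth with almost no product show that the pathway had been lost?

This plan has a collection criterion too, since only what sediments is counted, and everything else is treated as nonexistent. Dissolved product would share the fate of the unmatched ends and the tiny microbes. A perfectly stable strain could then be reported as having lost its function.

The molecule's charge seems to exclude this, but charge only hinders diffusion through an intact bilayer. Under these conditions 5′-FDRP is found chiefly in the medium, and fluoride compromises membranes even as growth proceeds normally. Whether the product leaves through that damage or through a transporter is unresolved.

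Analyse the supernatant with submicromolar standards, add the amounts in the pellet and any wash, and divide by dry cell weight. Assess stability by comparing that total with an unpassaged culture's.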